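A yeast splicing reporter is meant to reveal faulty RNA processing by making growth depend on a spliced message. Cells need little product to grow, however. With a moderately efficient reporter, normal and mutant strains both form colonies, although a blot shows much less product in the mutant.

Honeybee memory is scored by whether an odour makes the bee extend its proboscis. Strong odours can elicit this equally often whether well or poorly learnt, probably because a faint memory suffices. In both tests, a fraction of normal performance earns full marks.

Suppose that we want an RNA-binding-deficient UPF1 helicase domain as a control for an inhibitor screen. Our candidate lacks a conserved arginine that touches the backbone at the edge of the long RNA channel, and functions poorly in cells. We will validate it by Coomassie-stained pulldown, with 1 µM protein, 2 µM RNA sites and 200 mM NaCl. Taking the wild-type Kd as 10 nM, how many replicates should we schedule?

This test is also easy to pass, and replication helps little when the signal barely responds. The band corresponds to growth or proboscis extension, and abundant RNA to the strong odour. Before washing, wild type would be 99% bound and a tenfold weaker mutant 92%. We might reject a useful control as normal.

Losing one backbone contact from a long, tight-binding channel can leave a nearly full band despite conservation and a cellular defect, probably through the remaining contacts and saturation. Laboratories report mixed results, so check before fixing the schedule. Titrate both proteins against trace RNA in a gel shift, from about 1 nM to 1 µM. Calculate the expected gap at the screen's concentrations, then choose the replicate number from that gap and the pilot's scatter.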